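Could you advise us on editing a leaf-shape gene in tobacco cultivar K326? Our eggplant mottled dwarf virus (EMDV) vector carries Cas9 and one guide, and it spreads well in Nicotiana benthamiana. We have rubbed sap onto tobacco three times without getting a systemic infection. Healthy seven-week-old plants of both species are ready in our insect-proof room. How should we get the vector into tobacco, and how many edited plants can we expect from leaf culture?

Graft healthy N. benthamiana shoots onto tobacco rootstocks, leaving some tobacco leaves and buds. Let the unions heal for seven days, then rub infected sap onto two scion leaves. Putting tobacco on top seems sensible because growing shoots import phloem sap, but expect roughly three times more editing with tobacco underneath. That estimate rests on limited evidence, so sequence young, symptomatic rootstock leaves and culture the best. Expect the fraction of edited regenerants to be about half the leaf indel frequency, apparently because infected cells regenerate poorly, and raise extra shoots accordingly.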